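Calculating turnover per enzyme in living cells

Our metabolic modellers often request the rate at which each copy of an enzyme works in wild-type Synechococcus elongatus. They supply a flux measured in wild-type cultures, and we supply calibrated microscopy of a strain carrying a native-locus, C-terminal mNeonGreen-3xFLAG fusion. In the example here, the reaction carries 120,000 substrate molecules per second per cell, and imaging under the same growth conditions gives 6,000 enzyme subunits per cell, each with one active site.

Convert the count to a wild-type count before dividing the flux by it. Expect this tag to cut abundance by about half, so the direct answer of 20 per second is probably about twice too high.

1. Confirm that the imaged strain is markerless and fully segregated. Leftover cassettes tend to raise the signal, while remaining untagged chromosomes produce protein you cannot see.

2. Calculate wild-type copies as tagged copies / r, where r is tagged abundance over wild-type abundance. Use 0.5 unless you have measured it. Central metabolic enzymes are not exempt, and optical corrections cannot help because the protein really is depleted.

3. Divide wild-type flux by the corrected count. Here, 6,000 / 0.5 gives 12,000 sites, and **turnover is about 10 per second**. Label this provisional, because the default has little evidence behind it and a particular enzyme may lose more or nothing at all.

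4. Measure r if the model is sensitive to a twofold change. Grow about four replicates of each strain in parallel and compare shared native peptides in whole-cell lysates by mass spectrometry. Before reusing one factor across a collection, confirm that several unrelated proteins agree.

5. Normalize to the bulk proteome and inspect the enzyme's partners. They can decline with it, so normal stoichiometry does not establish normal abundance. Do not assume that the tagged strain carries wild-type flux, either.

6. Take the ratio of your corrected count to an independent absolute value from comparably grown untagged cells, since correlation is blind to a shared loss. Blot for free fluorophore, which would raise the count and depress the calculated turnover.

7. Withhold the default for Sec-exported enzymes, whose fluorophores may fold badly, and for fusions that mislocalize, distort cells or will not segregate. Determine r anew if the species, tag or terminus changes. Requests for broad abundance rankings need no adjustment.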